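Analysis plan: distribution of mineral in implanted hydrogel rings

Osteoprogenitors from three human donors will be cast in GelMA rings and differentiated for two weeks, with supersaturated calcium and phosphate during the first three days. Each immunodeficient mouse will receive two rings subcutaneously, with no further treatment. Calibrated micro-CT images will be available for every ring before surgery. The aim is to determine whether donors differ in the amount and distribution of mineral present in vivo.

Timing. Scans will take place at weeks 1, 2 and 3, with the primary comparison and tissue collection no later than week 3. A conventional endpoint at two or three months is unsuitable because the rings receive no BMP-2. Their mineral may be largely gone from about week 5, which would make all donors look alike. Strong baseline contrast will not justify an extension.

Outcome. Every scan will use the same threshold and a hydroxyapatite phantom. Mineral content will equal mineralized volume multiplied by mean mineral density. Retention will equal that content divided by the same ring's baseline content. Values will be averaged within each mouse, and growth will not be assumed.

Pilot. Support for this window is sparse, and donors may differ. A few rings per donor will therefore be imaged weekly through week 5 beforehand. The endpoint will precede any substantial decline in retention, and histology will confirm mineral in the explants.

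Extensions. Any follow-up requiring long-lived mineral or marrow will use a separate group given BMP-2 at implantation.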